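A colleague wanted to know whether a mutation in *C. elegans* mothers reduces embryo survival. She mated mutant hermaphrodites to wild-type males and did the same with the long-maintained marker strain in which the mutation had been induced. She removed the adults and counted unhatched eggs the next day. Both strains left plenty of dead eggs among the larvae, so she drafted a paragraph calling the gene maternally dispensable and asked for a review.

Dead-egg counts arise by pooling every kind of failure, including any that the starting strain already carried. Her parent might lose embryos at first cleavage while the mutant loses them later. She should add outcrossed heterozygous sisters, keeping the parent because heterozygotes can mask recessive background defects. Next she should stage timed embryos from all three, find where parental embryos stall, and compare stages with and without that class in every group. If the controls converge and the mutant differs from both, a maternal effect is supported. Defects sharing a stage require outcrossing or rescue.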